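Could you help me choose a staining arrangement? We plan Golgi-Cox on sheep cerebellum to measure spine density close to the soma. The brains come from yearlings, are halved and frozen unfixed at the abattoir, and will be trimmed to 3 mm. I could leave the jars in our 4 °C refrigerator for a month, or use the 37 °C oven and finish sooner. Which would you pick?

I would start from the fact that your specimens will sit for weeks without having been stabilised first. Ingredients left together keep interacting, so what you finally examine may differ from what you put in. Gene-delivery particles made of peptide and RNA, for instance, can grow gentler on cells during storage, probably as surplus peptide is taken out of solution.

That change happens to be welcome. In your slabs, the interacting ingredients are digestive enzymes and the neurons around them. I suspect that the oven would give you falsely low spine densities, which you might then report as normal for sheep.

Take the refrigerator, or better still, stand the jars in ice water inside it. Unfixed human brain that has been frozen breaks itself down in warm Golgi-Cox solution, and even room temperature costs about three quarters of the visible neurons. Start with chilled solution and allow the full 30 days, because cold slows filling. Distal dendrites may remain unfilled, which matters little for your question. Since this is unconfirmed in sheep, first compare neuron and spine counts in neighbouring iced and warm pieces.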